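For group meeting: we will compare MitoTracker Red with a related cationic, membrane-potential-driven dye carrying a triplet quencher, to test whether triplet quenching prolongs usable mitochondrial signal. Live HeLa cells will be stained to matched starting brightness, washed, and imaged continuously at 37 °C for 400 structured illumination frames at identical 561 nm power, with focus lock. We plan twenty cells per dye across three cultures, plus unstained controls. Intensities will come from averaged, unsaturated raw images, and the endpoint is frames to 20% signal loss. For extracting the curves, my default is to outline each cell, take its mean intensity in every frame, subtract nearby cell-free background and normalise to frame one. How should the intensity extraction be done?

The comparison concerns usable mitochondrial signal, so the extraction needs to fall when that signal does. A whole-cell mean registers all fluorescence inside the outline, wherever the dye sits. It falls when dye bleaches or leaves the cell, but may barely change when dye moves from mitochondria into cytosol.

Focus lock, unsaturated raw images and unstained controls deal with drift, reconstruction artefacts and autofluorescence. None addresses redistribution, which is plausible here. Continuous illumination can damage and depolarise mitochondria, releasing a potential-driven dye that then lingers in the cell. Washing beforehand does not prevent this. A cell could therefore lose most of its mitochondrial contrast while keeping over 80% of its mean intensity.

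Nor can the error be assumed to cancel between dyes. Triplet quenching is expected to alter photodamage, and hence the timing of release. In addition, the chloromethyl forms of MitoTracker Red bind thiols and are partly retained after depolarisation, whereas the other dye may not be. Whole-cell curves could hide a real advantage or even reverse the ranking.

Measuring within mitochondria addresses this, provided the mask behaves. A mask fixed at frame one would count organelle movement as fading, while a fixed intensity threshold would discard dim mitochondria and flatter the survivors. The background also matters, because released dye adds light over and around mitochondria that a cell-free region cannot register.

I would keep the acquisition and change the extraction. Segment mitochondria in each averaged raw frame, using the same brightness-adaptive procedure for both dyes. Take their mean intensity minus that of nearby mitochondria-free cytoplasm, normalise to frame one, and find each cell's 20% crossing, comparing dyes within each culture. Inspect the mask overlays so that mitochondria fading beyond detection count as lost signal instead of dropping out of the average. The resulting endpoint will capture both bleaching and leakage, either of which ends useful imaging.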